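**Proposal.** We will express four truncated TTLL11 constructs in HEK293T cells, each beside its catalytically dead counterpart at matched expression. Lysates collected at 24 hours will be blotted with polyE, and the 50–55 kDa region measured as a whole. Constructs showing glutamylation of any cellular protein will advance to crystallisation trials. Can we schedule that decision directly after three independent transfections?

**Review.** A size window pools everything that migrates within it, which misleads when the total is attributed to one molecule. Fungal metabolites can be mistaken for auxin in this way when they share its position on a chromatography plate. Your window includes an unidentified TTLL11 substrate between α- and β-tubulin. It stays modified when microtubule binding fails, so a claim about tubulin would require locating β independently and excluding that band.

Your criterion, however, is activity on any protein. A reproducible increase over the dead counterpart meets it, whichever band contributes. Keep the single measurement and the schedule, and advance the constructs that consistently exceed their controls.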